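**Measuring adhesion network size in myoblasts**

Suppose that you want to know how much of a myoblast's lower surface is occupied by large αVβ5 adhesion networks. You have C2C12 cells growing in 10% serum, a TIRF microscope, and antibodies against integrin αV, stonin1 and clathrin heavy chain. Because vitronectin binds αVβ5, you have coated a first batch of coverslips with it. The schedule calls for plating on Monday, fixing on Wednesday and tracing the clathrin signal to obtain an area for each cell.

The adhesions visible in a two-day culture depend strongly on the coating beneath it. On vitronectin, large networks take roughly ten days, so Wednesday's images would mainly show smaller adhesions. Use fibrillar collagen I, which yields networks in one to three days. Neutralize the collagen on ice, spread it very thinly, polymerize it for 30 minutes at 37 °C, and seed onto the wet surface. This timing is approximate, so check both coatings yourself. Trace regions containing both αV and stonin1, and measure clathrin separately, because most network area lacks it.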